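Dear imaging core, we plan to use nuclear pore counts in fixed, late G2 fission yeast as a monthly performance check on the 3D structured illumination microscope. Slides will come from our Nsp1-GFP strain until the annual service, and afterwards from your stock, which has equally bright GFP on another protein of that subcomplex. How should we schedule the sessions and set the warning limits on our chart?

Thank you for the details. Your test specimen changes partway through the record. A chart can reveal instrument drift only while the standard stays constant, because replacing the standard may shift the reading by itself. In your schedule the new nucleoporin arrives just as the engineer leaves. If it reads low, we could blame the service for a fault that isn't there. If it reads high, it could conceal a real loss of resolution.

Pore counts in fission yeast depend reproducibly on which nucleoporin is tagged. This has no established explanation, and choosing an equally bright protein from the same subcomplex won't let you carry the limits over.

The simplest course is to use one strain all year. If you must switch, book several sessions before the service and image independent cultures of both strains together, with identical detection settings. Calculate a separate baseline and limits for each marker from those replicates. Should you later test another fixative or mountant, use one marker throughout and normalize to a standard slide prepared in that experiment.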